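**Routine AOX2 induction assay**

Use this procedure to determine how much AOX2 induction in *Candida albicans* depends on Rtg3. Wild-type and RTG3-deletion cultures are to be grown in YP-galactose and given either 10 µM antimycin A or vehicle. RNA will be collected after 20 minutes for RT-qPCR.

Reading a single mutant directly is standard, but it misleads with cyanide, whose dominant Zcf2 route conceals Rtg3's role. This assay uses antimycin in galactose, so the direct reading is sound.

1. Normalize AOX2 to a stable reference transcript, to correct for RNA input.
2. Divide treated by vehicle values within each strain, because baselines may differ.
3. Compare the fold inductions across independent cultures, to allow for variation. Expect the mutant to lose most of the response.
4. Report that loss as Rtg3 dependence, without adding further inhibitors or mutants.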